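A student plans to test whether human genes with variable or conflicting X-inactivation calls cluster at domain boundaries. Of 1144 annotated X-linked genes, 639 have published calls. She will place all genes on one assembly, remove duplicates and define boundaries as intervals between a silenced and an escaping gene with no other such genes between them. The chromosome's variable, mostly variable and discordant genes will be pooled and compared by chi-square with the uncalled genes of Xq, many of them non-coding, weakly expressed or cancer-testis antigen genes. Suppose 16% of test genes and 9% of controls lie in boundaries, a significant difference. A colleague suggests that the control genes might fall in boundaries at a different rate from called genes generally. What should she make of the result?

She should not yet take the result as evidence of clustering, because her choice of controls could produce the whole difference.

The test genes come from the entire chromosome, while the controls come only from Xq. Escaping genes are concentrated on Xp, and every boundary requires an escaping gene at one end, so an Xp gene has more opportunity to lie in one regardless of its own status. For illustration, if 25% of Xp genes and 9% of Xq genes lay in boundaries, a test set with 45% of its genes on Xp would score about 16% with no special clustering. Cancer-testis genes also occur in tandem blocks, which enter or miss boundaries together and undermine the independence that chi-square assumes.

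She should compare against called genes matched for chromosome arm and, ideally, local gene density. Since silenced and escaping genes define the boundaries, she must omit each control in turn and redraw the intervals before scoring it. An excess that survives this comparison would support her hypothesis.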